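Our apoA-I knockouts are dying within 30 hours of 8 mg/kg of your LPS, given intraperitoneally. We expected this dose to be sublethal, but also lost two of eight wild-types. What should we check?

Most likely, 8 mg/kg is simply too high for this LPS lot in your colony. Potency varies between preparations, and apoA-I knockouts have little HDL to neutralize LPS, so a dose that kills some wild-types should hit them much harder. Pause dosing and check these in order:

- Compare the lot, serotype, purification grade and EU/mg with whatever your sublethal figure came from. Any difference calls for retitration.
- Recheck the dilution, which is quickest to rule out. A 25 g mouse needs 200 µg, or 200 µL at 1 mg/mL. LPS aggregates, so warm and vortex the stock thoroughly.
- See whether the two wild-types shared a cage or were older or heavier. Cold, fasting and injection time also affect mortality, so standardize these.
- Necropsy those two if possible. Bleeding or fecal contamination points to injection injury.

Next, pilot 1, 2 and 4 mg/kg in three or four mice per genotype, lowest dose first, using littermates and single-use aliquots of one lot. Provide warmth, saline and floor-level food, and check every four hours through 48 hours, euthanizing any that cannot right themselves or reach your approved temperature limit.

If knockouts still become very sick, or you only need cytokines, use 0.1 to 0.5 mg/kg and sample TNF at 90 minutes and IL-6 at three hours.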